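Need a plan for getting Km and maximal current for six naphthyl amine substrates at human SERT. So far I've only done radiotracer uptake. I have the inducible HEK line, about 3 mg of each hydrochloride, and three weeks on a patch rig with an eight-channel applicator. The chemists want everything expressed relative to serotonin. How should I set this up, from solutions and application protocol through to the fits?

I'd record steady whole-cell currents at −60 mV and external pH 5.5, bracketing test applications with 10 µM serotonin in every cell. At pH 7.4, lipophilic amines can diffuse in as neutral bases and inhibit SERT from inside, lowering the apparent maximum. Acid keeps them protonated. This may not hold everywhere, so first compare one compound at both pH values and check that serotonin's Km shifts only modestly.

- Induce 16 to 24 hours beforehand and plate sparsely.
- For the bath and all drugs, use (mM) 140 NaCl, 3 KCl, 2.5 CaCl2, 2 MgCl2, 20 glucose and 10 MES, pH 5.5.
- For the pipette, use 133 potassium gluconate, 6 NaCl, 1 CaCl2, 0.7 MgCl2, 10 EGTA and 10 HEPES, pH 7.2 with KOH. Internal potassium supports the steady current.
- Make 10 mM stocks in water, or DMSO if necessary, and freeze aliquots. Each sample should give roughly 1 mL.
- Load buffer, serotonin and six concentrations, initially 0.03 to 10 µM. Apply for 5 seconds in shuffled order and wash for 30 to 60 seconds, longer if serotonin responses recover slowly. Lingering current can reflect compound leaking back out and rebinding.
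- Check the top concentrations on uninduced cells. Test paroxetine block last, since it washes out poorly.

Divide each plateau by the interpolated serotonin response and fit each cell to I = Imax × C/(Km + C), aiming for five or six cells per compound. If responses still fall at the top, suspect continuing accumulation and lower the range before adding an inhibition term. Report relative Imax and apparent Km, stating the pH.

Spend week one on the pH checks, a full serotonin curve and range finding, leaving two for replicates. If a compound's currents are too small to fit, estimate its apparent affinity from suppression of the serotonin current.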